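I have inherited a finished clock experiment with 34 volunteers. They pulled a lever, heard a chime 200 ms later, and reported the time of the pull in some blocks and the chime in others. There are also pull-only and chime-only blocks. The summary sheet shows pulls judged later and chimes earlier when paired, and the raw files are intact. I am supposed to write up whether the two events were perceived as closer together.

A report of the wrong event lands about one whole delay from where it belongs. So if my volunteers slipped once in twenty trials, I would see about 10 ms of attraction per event without any perceptual change. Separate blocks don't prevent that.

I therefore need untrimmed trials, timed from the pull. Each person's baselines fix normal densities fA and fO, the latter moved 200 ms later, with variances vA and vO. That is my null. Next I'll fit (1 − p)fA + p·fO to pull reports and its mirror image to chime reports, sharing p.

The perceptual rival is causal inference with a free prior c. I'll draw 100,000 pairs A, O and calculate D = O − A, V = vA + vO + (10 ms)², and q = cL/[cL + (1 − c)/(250 ms)], L being the Normal(0, V) density at D. Matching applies the shifts +D·vA/V and −D·vO/V with probability q, while averaging always applies q times those shifts.

I'll compare maximum-likelihood fits by AIC within people, calling gaps below 2.5 ties. I'm committing now to showing p, winner counts, and group results with and without those favoring false reports, though their fits won't prove they lack binding.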